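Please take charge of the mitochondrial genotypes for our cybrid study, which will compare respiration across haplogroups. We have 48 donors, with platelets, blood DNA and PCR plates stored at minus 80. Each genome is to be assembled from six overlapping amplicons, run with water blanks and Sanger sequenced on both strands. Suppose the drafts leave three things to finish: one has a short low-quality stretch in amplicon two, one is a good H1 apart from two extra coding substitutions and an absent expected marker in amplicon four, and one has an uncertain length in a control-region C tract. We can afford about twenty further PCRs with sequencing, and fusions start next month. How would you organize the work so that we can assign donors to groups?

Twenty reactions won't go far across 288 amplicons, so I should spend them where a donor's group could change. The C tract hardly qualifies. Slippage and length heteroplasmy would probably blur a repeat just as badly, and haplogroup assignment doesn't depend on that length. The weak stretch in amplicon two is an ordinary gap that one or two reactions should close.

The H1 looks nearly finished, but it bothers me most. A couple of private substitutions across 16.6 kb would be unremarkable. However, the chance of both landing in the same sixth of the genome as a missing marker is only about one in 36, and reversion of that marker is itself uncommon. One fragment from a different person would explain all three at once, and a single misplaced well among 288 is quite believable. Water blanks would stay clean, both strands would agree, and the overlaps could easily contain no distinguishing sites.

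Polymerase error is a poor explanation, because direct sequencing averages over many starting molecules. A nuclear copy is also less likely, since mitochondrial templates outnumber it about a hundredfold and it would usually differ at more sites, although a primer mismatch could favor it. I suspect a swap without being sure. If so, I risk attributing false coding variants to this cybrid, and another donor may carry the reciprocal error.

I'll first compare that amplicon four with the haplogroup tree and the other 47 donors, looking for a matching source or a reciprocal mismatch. Before repeating it, I should ask what I would conclude if it came back unchanged. That would show that amplicon four belongs to this donor, but say nothing about the other five. One stray fragment is the likelier story, yet five products could share a single wrong tube or plate position. In that event the H1 label itself would be false, and confirming the odd variants would only reassure me about the wrong genome.

So I'll return to the original blood DNA and amplify both amplicon four and another amplicon carrying H1-diagnostic sites, with blanks, for about four reactions. I'll classify each independently. If four now fits a freshly confirmed H1, I'll replace that whole fragment. If four holds and the other changes, I'll redo the entire genome, which the budget allows. If both reproduce and fit one lineage, I'll accept the variants as private. Amplicon two gets one repeat and the C tract is recorded as uncertain. Everyone is assigned now except this donor and any implicated partner.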